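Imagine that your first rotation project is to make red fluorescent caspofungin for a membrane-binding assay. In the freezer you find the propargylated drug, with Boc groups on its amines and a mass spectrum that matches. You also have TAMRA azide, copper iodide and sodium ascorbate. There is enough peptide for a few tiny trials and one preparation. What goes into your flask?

Most people would mix just those ingredients, and they could get all their alkyne back. You see, Boc covers only the amines. All those neighboring hydroxyls and amides can probably still tie up your small supply of copper.

So give the metal a ligand from the beginning. Premix copper iodide and 2,2′-bipyridine, say 0.2 equivalents apiece. Add them to peptide in DMF under argon, with two equivalents of dye and 0.4 of ascorbate. The evidence is slim, and some labs label this alkyne without trouble, so run tiny trials with and without bipyridine and compare them by LC-MS.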